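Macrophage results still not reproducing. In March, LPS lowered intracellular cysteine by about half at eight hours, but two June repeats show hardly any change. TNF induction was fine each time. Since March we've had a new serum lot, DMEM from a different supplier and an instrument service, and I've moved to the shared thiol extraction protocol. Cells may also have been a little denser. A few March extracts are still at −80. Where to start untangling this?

Start with the extraction, since it is the change most directly tied to cysteine. If the protocols differ in alkylation or reduction, you may be measuring different pools, or oxidation may be hiding the effect. Compare absolute control values first: lower June controls suggest loss or already depleted cells, while higher ones suggest cystine reduction, release of bound cysteine or medium carryover.

Rerun the March extracts alongside June's with fresh standards. If the March difference survives, the service is largely cleared. If it doesn't, that is inconclusive, because underivatised cysteine decays in storage.

Then treat parallel wells with and without LPS at March's density and extract by both protocols, in triplicate, adding labelled cysteine at extraction. If only the old method shows the drop, check spike recovery before believing it. Immediate N-ethylmaleimide (NEM) trapping controls oxidation, but also releases cysteine reversibly bound to pyruvate, so it can hide a fall in free cysteine. Whether that matters with LPS is uncertain. If only the new protocol uses NEM, check NEM-free extracts for a rise in the pyruvate adduct, 2-methyl-2,4-thiazolidine dicarboxylate, and a fall in cysteine's stable triose phosphate conjugates. These track free cysteine only if triose phosphates hold steady, so measure those too, as LPS shifts glycolysis.

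If neither protocol shows the drop, look at medium and density, then serum. Compare cystine, glutamine and pyruvate in the two DMEMs, and test old against new at two densities, followed by serum lots if any remains. Feed at a fixed time before LPS. Normal TNF shows that signalling works but says little about cystine supply.

Should that fail, sample at 4, 8 and 16 hours, since LPS induces xCT and a transient dip may have shifted.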